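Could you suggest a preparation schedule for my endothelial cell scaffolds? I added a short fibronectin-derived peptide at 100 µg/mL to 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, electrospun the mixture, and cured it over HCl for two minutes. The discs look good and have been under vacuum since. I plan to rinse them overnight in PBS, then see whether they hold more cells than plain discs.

Change the first bath. Place the dry discs straight into 1 M NaOH, which is corrosive, for 12 hours at room temperature. This retains the peptide without separate coupling. Curing alone does not secure it, so starting with PBS would leach it out and leave discs that look fine but behave like plain PVA. Afterward, wash with medium until the pH holds at the fresh value, then sterilize, equilibrate and seed. Give your plain discs identical treatment, and shake both sets at 50 rpm for 10 minutes before counting, a few hours after seeding.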